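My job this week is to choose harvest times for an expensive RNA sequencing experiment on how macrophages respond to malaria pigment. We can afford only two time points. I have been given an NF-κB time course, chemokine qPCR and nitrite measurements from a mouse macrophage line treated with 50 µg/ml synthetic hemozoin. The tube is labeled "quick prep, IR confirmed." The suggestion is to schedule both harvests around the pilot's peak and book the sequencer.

That peak may belong to the preparation. Quick synthesis favors aggregated nanocrystals, which pass infrared checks yet activate NF-κB more strongly, earlier and more briefly than parasite-sized crystals. At this dose, they also multiply IFNγ-induced nitric oxide by about three instead of two. I could end up harvesting too early.

Before booking, I will get scanning electron micrographs and a Cu Kα powder pattern. I need uniform 0.8–1.0 µm crystals and (031) and (131) widths near 0.3° at half maximum, with instrument broadening taken into account. If the tube fails, I will remake the material with stirred dissolution, stirred dropwise acidification to about pH 4 over 20 minutes, and 18 undisturbed hours at 70°C, then wash, dry and recheck it.

I also cannot assume that real pigment will be weaker. With its bound lipids, it can exceed acid-precipitated hemozoin, although support is limited and the synthetic crystals were never sized. I will repeat the inexpensive time course with validated crystals and natural pigment at equal heme doses. If they disagree, the natural pigment sets my harvest times.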